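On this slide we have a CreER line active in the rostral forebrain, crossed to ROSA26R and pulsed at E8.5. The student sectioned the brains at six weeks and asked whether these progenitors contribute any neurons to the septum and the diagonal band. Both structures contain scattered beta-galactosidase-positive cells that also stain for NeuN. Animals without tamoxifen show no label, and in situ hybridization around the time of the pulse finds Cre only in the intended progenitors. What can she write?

A rushed assessment would call her answer inconclusive because she used only one reporter, and would cost her months of needless breeding.

Recall when that objection has force. It applies when someone sees an unstained structure and declares that the lineage sends nothing there. Cre may have acted weakly or on the wrong day, which you investigate first, or the descendants may not express enough reporter. Laboratories have had mixed results on whether ROSA26R reveals every neuron, so before resting a claim on absence, you would check your own lineage against a neuronal reporter.

Now look at her slide again. Both structures she asked about contain labeled neurons. Her controls tie that label to tamoxifen and to the intended progenitors. Any neurons that escaped detection would only add to a contribution she has already demonstrated, and her question was simply whether one exists.

So she reads the staining in the ordinary way. She shows the double-positive cells alongside her controls and writes that progenitors marked by an E8.5 pulse contribute neurons to the septum and the diagonal band.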